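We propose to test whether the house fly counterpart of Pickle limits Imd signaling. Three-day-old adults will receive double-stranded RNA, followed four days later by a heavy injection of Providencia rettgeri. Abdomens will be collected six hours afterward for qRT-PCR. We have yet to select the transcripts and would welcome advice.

Review: The aim is to see one input become overactive during intense stimulation. An output can fail at this if it has nowhere higher to go, or if a second input helps set its level. Here the infection could cause either problem, making a working repressor appear dispensable.

In Drosophila, six hours into a strong P. rettgeri infection, Diptericins can miss Pickle loss altogether, perhaps because they are fully induced, whereas Attacin D shows it. Toll input, which varies by stimulus, can also hide Pickle because it represses Relish-only transcription. Reports are mixed even in Drosophila, so house flies need their own validation.

Screen several attacins alongside Diptericin. Using your actual challenge, favor those whose induction is abolished by Relish knockdown and survives Toll pathway knockdown. Then require a rise above infected controls in a known derepressed condition, if available, or look for a ceiling with a weaker inoculum.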